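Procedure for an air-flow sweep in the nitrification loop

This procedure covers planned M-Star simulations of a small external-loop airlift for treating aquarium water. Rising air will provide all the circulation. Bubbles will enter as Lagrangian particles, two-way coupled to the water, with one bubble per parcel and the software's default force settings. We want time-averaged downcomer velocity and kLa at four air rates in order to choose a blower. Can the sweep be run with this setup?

Yes, the setup can be used as written. Gas-driven models need extra care when a parcel represents many bubbles. The liquid then receives N^n times one bubble's force, where N is the bubble count and n is the third-law coupling exponent, 0.5 by default. In a pilot airlift, grouping by fifties roughly halves circulation while leaving kLa nearly unchanged. Here N is 1, and 1 raised to any power is 1, so each bubble already delivers its whole force.

1. Enter the geometry, water level and fluid properties. These determine the resistance that the rising air has to overcome around the loop.

2. Specify the sparger position, bubble size and first air rate, keeping one bubble per parcel. Bubble size deserves care because it affects both rise speed and interfacial area.

3. Leave the coupling exponent alone. It has no effect on individually tracked bubbles, so a second run at another value would tell you nothing.

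4. Make the usual grid and time-step checks. Following every bubble does not remove ordinary numerical error.

5. Run until gas holdup and loop speed stop drifting. Including the start-up period would bias the averages.

6. Average downcomer velocity and kLa over several circuits, and record both. The blower must keep the water moving as well as supply the nitrifiers with oxygen.

7. Repeat at the other three air rates with the same numerical settings, so that differences between runs reflect the air supply.

8. Compare with any velocity or reaeration measurements from the rig, as you would for any model used to select equipment.

Run the sweep at default coupling, and choose the blower that meets both the circulation and the oxygen requirement.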